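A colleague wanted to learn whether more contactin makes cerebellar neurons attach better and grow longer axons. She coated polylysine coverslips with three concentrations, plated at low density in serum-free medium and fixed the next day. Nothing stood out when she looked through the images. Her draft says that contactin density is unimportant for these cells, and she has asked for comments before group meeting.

That conclusion is premature. Even under these conditions, glass can sustain enough growth to conceal a coating's effect, apparently because cells deposit their own proteins. Reports are mixed, so she should check uncoated coverslips herself. To test density, she should passivate the glass between regularly spaced gold nanodots with polyethylene glycol, then attach contactin to the dots through nickel-loaded linkers and a membrane-proximal His tag. Varying the spacing from about 30 to 140 nm sets the dose. The comparison is meaningful only if passivated glass without contactin stays essentially free of cells.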